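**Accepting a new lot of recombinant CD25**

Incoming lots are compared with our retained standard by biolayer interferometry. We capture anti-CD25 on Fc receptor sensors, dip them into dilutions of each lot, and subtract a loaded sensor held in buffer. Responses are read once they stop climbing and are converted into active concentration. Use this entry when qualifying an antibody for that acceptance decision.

1. Place equally loaded sensors in top-concentration CD25, unrelated protein, and buffer. Antigen may speed an antibody's escape from Fc receptors, which even a quiet buffer trace cannot reveal.
2. Continue well after the signal levels; five to ten minutes can suffice. Escape can temporarily balance binding and distort the calculated activity.
3. Compare unsubtracted slopes, because a faster fall in CD25 alone identifies the problem.
4. If it appears, assess lots using covalently coupled antibody, which stays attached.
5. Repeat for every new antibody, since Fc receptor evidence is sparse.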